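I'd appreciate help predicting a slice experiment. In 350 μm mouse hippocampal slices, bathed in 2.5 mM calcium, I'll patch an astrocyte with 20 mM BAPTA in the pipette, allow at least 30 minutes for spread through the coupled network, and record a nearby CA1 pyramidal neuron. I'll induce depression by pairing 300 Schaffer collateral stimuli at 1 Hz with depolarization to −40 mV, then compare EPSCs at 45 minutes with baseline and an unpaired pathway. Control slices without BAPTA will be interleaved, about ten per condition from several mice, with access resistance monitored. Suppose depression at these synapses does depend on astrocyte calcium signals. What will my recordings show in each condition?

I'll start with where the BAPTA goes. It is small enough to cross astrocytic gap junctions but too highly charged to cross membranes, so thirty minutes should load the local network without loading the neuron. Some will escape as the pipette approaches, and 20 mM could briefly deplete the surrounding 2.5 mM calcium. But that tiny volume disperses after sealing, and perfusion restores calcium long before pairing. I don't see a lasting route to the neuron's calcium channels.

Next I wonder whether the load could upset potassium handling and impair plasticity generally. BAPTA's tetrapotassium salt brings about 80 mM potassium, so I'd substitute it for part of the usual salt to keep osmolarity matched. Astrocytic potassium uptake relies largely on Kir4.1 and the sodium pump, which keep working with calcium buffered. To abolish depression, potassium would have to accumulate enough to disrupt transmission or induction. Single stimuli at 1 Hz impose little load, and the clamp sets the neuron's depolarization, so that seems unlikely. A disturbance that large should also show in the holding current or unpaired EPSCs.

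Then I consider the neuronal pipette, since prolonged dialysis can wash out plasticity. That mainly troubles potentiation, and this form of depression usually survives an ordinary baseline. I'd break into the neuron near the end of astrocyte loading and match the timing in controls, which also lets any BAPTA effect on basal release settle first.

Given your premise, I expect control slices to show lasting depression in the paired pathway, with EPSCs at roughly 50–70% of baseline at 45 minutes. With astrocytic BAPTA, depression should be abolished or strongly reduced, leaving EPSCs at roughly 90–100%, perhaps after a brief dip following pairing. The unpaired pathway should stay near baseline in both conditions.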